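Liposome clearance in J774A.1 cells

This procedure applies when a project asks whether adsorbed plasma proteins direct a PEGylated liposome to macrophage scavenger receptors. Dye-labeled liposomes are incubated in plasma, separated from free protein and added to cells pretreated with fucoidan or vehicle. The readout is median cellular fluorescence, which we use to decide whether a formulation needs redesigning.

1. Include liposomes never exposed to plasma under both pretreatments. Saturating fucoidan can enhance protein-free particle uptake, disguising blockade in coated samples. This is known for polymersomes in RAW 264.7 cells, so it needs checking here.
2. Wash cells and omit serum, so control liposomes remain protein-free.
3. Divide background-subtracted fucoidan fluorescence by its vehicle counterpart within each replicate, so both preparations have their own ratio.
4. Compare those ratios before clearing a formulation. If control uptake climbs, a coated decrease supports recognition, and an unchanged coated signal cannot exclude it.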